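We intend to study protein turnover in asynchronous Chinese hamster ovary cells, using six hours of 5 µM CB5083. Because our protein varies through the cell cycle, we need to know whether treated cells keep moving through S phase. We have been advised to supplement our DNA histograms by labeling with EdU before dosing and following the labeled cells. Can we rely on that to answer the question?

Yes. The chase measures progress directly, and in human cells it exposes a strong S-phase delay under this treatment while the overall DNA histogram still looks normal. Its logic holds equally for hamster cells, as the origin of the signals shows.

A DNA stain reports how much DNA a cell contains. Call the G1 peak signal A and the G2 peak signal B. A cell that has copied a fraction f of its genome gives

D = A + f(B − A).

An ordinary histogram shows how common each value of f is at harvest. However, a cell halfway through replication looks the same whether it arrived a minute ago or has been there for hours. To recover movement, you need to know where the cells began.

EdU provides that information because it stays in the DNA of cells that were replicating during the pulse. Given before the drug, it selects equivalent starting groups in both conditions. Averaging over such a group and rearranging gives

mean f = (mean D − A)/(B − A).

The rise in mean f is the share of the genome copied since labeling. Division halves D and breaks the relationship, so daughters must be left out.

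1. Pulse with 10 µM EdU for 20–30 minutes and wash thoroughly.
2. Fix a baseline sample, and put the remaining dishes into CB5083 or vehicle.
3. Fix both conditions at six hours and when controls finish S phase. Eight hours is the guide from human cells, so adjust it to your line.
4. Detect EdU, stain DNA, and locate A and B in each sample.
5. Calculate mean f for single, undivided, labeled cells, and subtract the baseline.

If the gains match, treat S-phase progression as preserved. If treated cells gain less, report the delay and compare your protein's turnover between cells at matched stages.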